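Bleaching around leaf veins is meant to report how well a silencing RNA moves between Arabidopsis cells. Yet mutants with impaired movement can still bleach, probably because the RNA also travels in sap and through a less affected class of channels.

Fading Golgi fluorescence is similarly meant to report protein export. When a sorting factor is disabled, cargo can still escape in tubules that depend on microtubules, and the defect is understated until those are disrupted. In each case, a working alternative apparently conceals the damage.

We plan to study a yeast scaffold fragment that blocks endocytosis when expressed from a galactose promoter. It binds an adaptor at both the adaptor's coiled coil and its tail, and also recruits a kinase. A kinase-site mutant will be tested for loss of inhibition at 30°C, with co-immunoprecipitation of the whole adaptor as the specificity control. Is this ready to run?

The adaptor offers two holds, so either might keep it on the beads, as the tubules keep cargo moving. If the mutation also spoils one hold, we could wrongly attribute its phenotype to the kinase.

Whether this mutant does so must be tested, but a full-length pull-down can hide such a loss. The I212D mutant of the Alix Bro1-V fragment, for example, binds its whole partner, Gag, despite losing one of two contacts. Extend the plan as follows.

1. Make adaptors lacking the coiled coil or the tail.
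2. Test both, beside whole adaptor, against the exact wild-type and mutant fragments used in the endocytosis assay.
3. Credit the kinase interaction only if both contacts survive. If one disappears, report that either lost interaction, or both, may be required.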